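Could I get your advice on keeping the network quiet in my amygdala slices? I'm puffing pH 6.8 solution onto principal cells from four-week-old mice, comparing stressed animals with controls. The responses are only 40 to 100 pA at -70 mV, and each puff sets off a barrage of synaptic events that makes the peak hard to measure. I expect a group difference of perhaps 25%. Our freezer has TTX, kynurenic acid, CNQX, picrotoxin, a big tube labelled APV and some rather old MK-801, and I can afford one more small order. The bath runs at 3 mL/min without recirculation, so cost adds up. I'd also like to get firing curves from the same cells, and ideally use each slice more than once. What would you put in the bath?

I'd use 10 to 20 µM CNQX and 100 µM picrotoxin in ACSF with your normal 1.3 to 2 mM magnesium. That should remove most of the barrage while preserving firing, and NMDA receptors contribute little at -70 mV. You need only about 0.4 to 1 mg of CNQX per hour.

1. Wash both drugs in together for ten minutes, since picrotoxin alone encourages epileptiform activity. Leave them on throughout, so that successive cells see the same conditions.

2. Include them in the puff solution and set its pH last. Near 6.8, an error of 0.1 unit could exceed your 25% effect. Use HEPES for the puff, because bicarbonate solution drifts in the pipette.

3. Record the firing curve first, then average three to five puffs a minute apart at a fixed pressure and distance. Move well away for the next cell.

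4. If slow synaptic events persist, add 10 µM MK-801, after checking your old stock against an evoked NMDA current. Its block is use dependent, so give it time.

5. If the barrage still remains, add 0.5 µM TTX after the firing curve. It washes out slowly, so later cells in that slice will give you acid responses only. Settle the recipe in a pilot and use it for both groups.

I'd skip the APV unless its catalogue number shows it is pure D-AP5, which you could use at 50 µM in place of MK-801. A big tube is probably DL-AP5, whose L isomer potentiates ASIC1a at mildly acidic pH and could inflate the currents you are comparing. Kynurenic acid needs millimolar concentrations and adds little here.

Spend the order on amiloride, plus more CNQX if you are low. Reversible block by 100 to 200 µM amiloride in a few cells would support an ASIC current, while a pH 7.4 HEPES puff controls for pressure and buffer artefacts.

Finally, interleave the groups, record blind, report current density and treat the mouse as the experimental unit.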